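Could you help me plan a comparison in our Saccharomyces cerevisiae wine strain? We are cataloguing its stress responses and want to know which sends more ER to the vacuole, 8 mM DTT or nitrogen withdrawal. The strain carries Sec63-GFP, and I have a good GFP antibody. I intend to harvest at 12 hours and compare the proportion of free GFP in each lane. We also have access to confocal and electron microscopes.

Rank the treatments by imaging delivery to the vacuole. At 8 mM, DTT blocks vacuolar proteases in this species, so Sec63-GFP can arrive yet stay intact, and your blot could put the treatments in the wrong order. Add a lumen marker such as Cpy1-mCherry. At matched times, divide vacuolar GFP by whole-cell GFP, both corrected for background, then subtract the untreated ratio. This measure is unvalidated and pH-sensitive, so check vacuolar contents by electron microscopy. Counting autophagosomes would also shortchange DTT, since the ER whorls it induces enter the vacuole directly.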